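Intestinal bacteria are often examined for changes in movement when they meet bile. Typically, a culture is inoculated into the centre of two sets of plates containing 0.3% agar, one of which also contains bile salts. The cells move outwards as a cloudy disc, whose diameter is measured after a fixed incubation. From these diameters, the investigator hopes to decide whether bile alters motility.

Apply the bile before plating, and leave it out of the agar. Gently wash exposed and unexposed mid-log cells, inoculate identical plates immediately, and measure as soon as spreading is visible. Bile in the plate, even at 0.1%, can weaken the gel and enlarge the disc without improving motility. This effect is poorly quantified, but comparing bead sinking in sterile gels provides a check.

Pre-exposure detects only changes that outlast the treatment. When the discs match, a reversible response remains possible, so track swimming in broth with and without bile.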